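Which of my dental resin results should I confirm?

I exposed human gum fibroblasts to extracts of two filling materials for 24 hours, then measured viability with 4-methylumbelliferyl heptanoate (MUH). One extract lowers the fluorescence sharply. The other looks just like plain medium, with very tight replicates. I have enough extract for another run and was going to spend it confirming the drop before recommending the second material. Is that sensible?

Best answer: Include both, but give priority to the extract that appeared harmless. MUH adds up esterase activity across the well, so fewer cells with more activity each could pass for a healthy culture. Tight replicates would simply repeat that error.

Dehydroascorbic acid can leave MUH nearly level in glioblastoma cultures that are short of up to about half their protein. Whether resin extracts do anything similar is something you will have to measure.

Read MUH again, then go straight to two cold PBS washes and fix that plate with 10% trichloroacetic acid for 30 minutes at 4 °C. Give it four water rinses, dry it, and stain for 20 minutes using 0.4% sulforhodamine B in 1% acetic acid. Wash off free dye with 1% acetic acid, dry, dissolve in 10 mM Tris base and read A520 minus A620.

Plot 100 × (treated − blank) / (untreated − blank) for both assays beside counts from spare wells. Trust falling protein and counts over level fluorescence, and add a dead-cell stain before saying anything died.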